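A flow cytometry control is meant to mark where real antibody staining begins. Omitting the antibodies fails at this when mast cells are present, since these bind antibodies nonspecifically, probably through their granules. Irrelevant antibodies set a fairer boundary, and heparin suppresses the unwanted binding.

Bacterial geneticists face something comparable when a sugar that activates a replacement gene also rescues the mutant by itself, sometimes for unknown reasons. They test the sugar without the gene, and change inducer if necessary. In each case, an addition does two things and only one is noticed.

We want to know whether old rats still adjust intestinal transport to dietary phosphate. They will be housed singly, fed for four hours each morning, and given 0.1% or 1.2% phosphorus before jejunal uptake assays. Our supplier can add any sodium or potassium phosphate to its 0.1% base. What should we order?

Choosing a source means choosing its secondary effects, and any that the control lacks will look like a response to the nutrient.

- Phosphate matches the antibody's specificity, or the gene.
- Acidity matches nonspecific binding, or the sugar's own action.
- Blending salts matches adding heparin, or changing inducer.

On this schedule, acidic high-phosphate food can raise uptake while pH-matched food lowers it, so we might blame age for apparently backward adaptation. Acid is only a proposed explanation, and other laboratories report mixed results.

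A dihydrogen salt alone would acidify the food regardless of sodium matching. Order 41.3 g K2HPO4 with 17.7 g NaH2PO4 per kilogram as a starting recipe. Have both finished diets adjusted to pH 7.2 in identical slurries, with sodium and potassium balanced. If uptake rises, check base, blended and acidic diets side by side before crediting phosphate.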